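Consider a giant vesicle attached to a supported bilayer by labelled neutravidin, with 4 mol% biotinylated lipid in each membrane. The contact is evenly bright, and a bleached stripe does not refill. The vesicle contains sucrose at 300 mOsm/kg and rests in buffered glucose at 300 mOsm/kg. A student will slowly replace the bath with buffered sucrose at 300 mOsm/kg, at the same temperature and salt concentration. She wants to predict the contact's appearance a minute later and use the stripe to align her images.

The usual approach is to take the lack of recovery as a sign that the bonds will stay put. Its flaw is that bleaching reports only thermal motion. When a more concentrated bath draws water out of a vesicle, blisters can open in the contact, stretch the bonds and push them aside intact, leaving dark holes even in a crowded layer.

That requires an osmotic pressure jump above roughly c√(k·kBT), where c is bond density, k is bond stiffness and kBT is thermal energy. Here the interior and both baths are at 300 mOsm/kg, and neither sugar crosses the membrane appreciably in a minute. There is essentially no jump, so no blisters load the bonds. The usual reading is right, and the work proceeds as normal.

1. Record the contact before the exchange, including a nearby region for background. Use low illumination to limit further bleaching.

2. Replace the bath slowly, as planned, so that flow does not deform or dislodge the vesicle.

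3. Check the focus and record the contact again with the same exposure and gain.

4. Align the two images on the bleached stripe. It is a sound landmark because the bonds neither diffuse appreciably nor experience a new load.

5. Subtract the background and correct for fading, using a contact given the same illumination without an exchange.

6. Compare the area and mean brightness of the contact before and after.

The student should predict a patch of the same size and brightness, uniform apart from the stripe, which remains where she made it. She has no need to calculate blister positions or sizes.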